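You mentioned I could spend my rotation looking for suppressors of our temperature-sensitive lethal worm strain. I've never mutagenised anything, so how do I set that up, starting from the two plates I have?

I'd mutagenise with EMS, grow two generations at the permissive temperature, then shift up and select survivors. I'm assuming 15°C and 25°C, so check our strain notes.

- Expand one plate at 15°C and freeze some, keeping the other as backup. Meanwhile, shift a few thousand untreated worms at different stages to find conditions where none establish a population.
- Get trained before handling EMS, which is a volatile mutagen. Use the hood, double gloves and a lab coat, and inactivate waste for 24 hours in 0.1 M NaOH with 20% sodium thiosulfate.
- Dissolve 20 microlitres of EMS in 2 ml of M9 and add 2 ml of washed late L4s, giving about 50 mM. Rotate for four hours at the permissive temperature, wash four times and recover on food.
- Spread 200 parents over 20 large plates and aim for 10,000 F1s. Bleach each pool separately when gravid, then shift the F2s before the sensitive stage. For a maternal-effect lethal, shift them as L4s and look for living F3s.
- Keep one line per growing pool, since its survivors may be siblings, then retest and freeze it.

Run untreated controls throughout and allow five to six weeks. If nothing survives, repeat at the lowest fully lethal temperature to catch weaker suppressors. Sequence the original gene in your hits to identify revertants before backcrossing.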